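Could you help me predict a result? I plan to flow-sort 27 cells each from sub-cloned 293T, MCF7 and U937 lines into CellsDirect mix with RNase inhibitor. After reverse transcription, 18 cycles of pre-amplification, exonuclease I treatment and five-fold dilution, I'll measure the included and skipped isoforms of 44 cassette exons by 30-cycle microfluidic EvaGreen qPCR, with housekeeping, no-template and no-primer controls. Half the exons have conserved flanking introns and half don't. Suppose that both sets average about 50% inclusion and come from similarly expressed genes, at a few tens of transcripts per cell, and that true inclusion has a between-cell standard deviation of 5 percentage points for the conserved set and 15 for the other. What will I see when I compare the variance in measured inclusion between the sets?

With so few transcripts, molecular sampling matters. Counting 30 molecules at 50% inclusion gives a standard deviation of about 9 percentage points, or 13 if reverse transcription captures half. Pre-amplification cannot remove that noise, and qPCR adds some. However, your sets match in expression and mean inclusion, so both gain similar variance, roughly 100 to 250 squared points on top of the true 25 and 225. With 22 exons per set and 81 cells, that gap should remain detectable when you calculate variances within each line.

You should see clearly lower variance in the conserved set, by roughly two- to threefold instead of the true ninefold, with standard deviations of roughly 11 to 17 points versus 18 to 22.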